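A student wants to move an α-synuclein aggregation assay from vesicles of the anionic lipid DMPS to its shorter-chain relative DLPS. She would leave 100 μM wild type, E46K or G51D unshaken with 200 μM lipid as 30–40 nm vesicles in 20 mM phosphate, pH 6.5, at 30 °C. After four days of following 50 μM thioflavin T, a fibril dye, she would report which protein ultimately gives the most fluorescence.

**1. What could her four-day report get wrong?**

It could invert the order. On DMPS under these conditions, E46K and G51D are dimmer than wild type at 100 h, yet roughly 50 or more times brighter at 400 h. Whether DLPS does this too is unsettled, but if so, she would list the strongest signals last.

**2. How should she run the plate?**

She should put each protein in triplicate with DLPS and without lipid, adding wild type and E46K on DMPS as a reference and a late-rising control. She should seal the plate, first try a gain that keeps wild type below 1% of range, and read every 20 minutes for 400 h.

**3. How does she act on the curves?**

Late DLPS rises need checks of well volume, protein integrity and fibril presence, then an independent preparation. Yield requires measuring leftover soluble protein. If nothing rises late, she troubleshoots and repeats. If only the DMPS control does, she ends future DLPS runs at their plateaus.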